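When tests pass through the same vulnerable step, their agreement is worth little more than one result.

Chromatin immunoprecipitation locates a protein on DNA by crosslinking it in place and retrieving it with an antibody. It can miss occupied sites near the starts of genes, possibly because other machinery is in the way. A second survey on that principle tends to leave the same gaps.

Protein export is often timed by freeing a tethered cargo with biotin. After long starvation, this assay can show a delay that others do not, possibly because release itself is slow. More cargoes on that tether cannot settle the matter. Each field needs a measurement that bypasses the doubtful step.

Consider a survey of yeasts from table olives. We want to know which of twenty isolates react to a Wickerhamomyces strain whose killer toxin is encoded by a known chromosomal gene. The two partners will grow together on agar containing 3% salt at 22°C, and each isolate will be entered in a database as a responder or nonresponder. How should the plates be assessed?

The natural choice is clearing, backed by methylene blue staining and colony counts. The backups resemble the second survey and the extra cargoes, because all three depend on inhibition or death. Any error will run toward too many nonresponders.

The analogy cannot say what is being missed, but other killer yeasts supply a candidate. A lawn negative by all three measures can later raise a white halo containing many elongated cells. How widespread this is remains unknown, so look for it. Score killing around day five, then inspect for rings every other day, provisionally for two weeks. Ring or no ring, use a counting chamber and a fixed shape criterion to compare cells beside the spot with distant lawn.

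Include a toxin-free producer, since nutrient depletion can also elongate cells. Curing, the usual route, cannot remove a chromosomal gene, so use a deletion derivative. Enter "no response detected" only when inhibition, death and shape change are all absent with working controls.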